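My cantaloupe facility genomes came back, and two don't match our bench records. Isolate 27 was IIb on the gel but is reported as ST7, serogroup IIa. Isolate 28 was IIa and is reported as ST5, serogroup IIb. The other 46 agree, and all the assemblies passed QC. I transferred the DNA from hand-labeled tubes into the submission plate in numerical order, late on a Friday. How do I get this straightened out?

You almost certainly swapped 27 and 28 during plating. ST7 is normally IIa and ST5 is IIb, so exchanging these neighbors explains both results.

1. Put both genomes on hold, and check the tube labels, plate map and submission sheet.
2. Repeat the serogroup PCR on the leftover DNA and fresh colonies from both stocks, with controls.
3. If the stocks still give IIb for 27 and IIa for 28, reassign ST5 to 27 and ST7 to 28. If the DNA tubes are reversed, the swap preceded plating, so replace those preps.
4. If the stocks instead match the genome reports or look mixed, trace their labels back, purify and resequence both.
5. Document the correction, keep the original files, and request an amended report.

A confirmed swap needs no resequencing.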